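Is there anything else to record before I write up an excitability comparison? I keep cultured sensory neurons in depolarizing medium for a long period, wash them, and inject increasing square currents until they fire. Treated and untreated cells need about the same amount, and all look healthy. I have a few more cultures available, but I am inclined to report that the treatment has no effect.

Reporting no effect could mislabel neurons that have lost sustained firing. A sudden current can squeeze out one spike before sodium channels inactivate, whereas slow input probably exposes their reduced reserve.

In your remaining cultures, test every cell with both steps and 1 s ramps of increasing height. Extend the steps to four times the first effective current and tally spikes. Compare ramp thresholds and how many cells respond at all. If a cell fires only to steps, retain it as censored at your ramp maximum, since excluding it understates the change.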